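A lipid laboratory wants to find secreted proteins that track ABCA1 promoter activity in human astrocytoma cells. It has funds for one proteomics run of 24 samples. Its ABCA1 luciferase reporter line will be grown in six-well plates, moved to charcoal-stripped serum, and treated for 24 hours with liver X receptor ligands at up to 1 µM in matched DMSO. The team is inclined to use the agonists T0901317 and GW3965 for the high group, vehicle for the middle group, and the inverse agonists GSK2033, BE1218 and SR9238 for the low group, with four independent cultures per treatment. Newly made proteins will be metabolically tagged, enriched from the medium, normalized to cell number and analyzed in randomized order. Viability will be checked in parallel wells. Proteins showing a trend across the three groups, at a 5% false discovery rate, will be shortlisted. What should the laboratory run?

The trend analysis assumes that the treatments produce three levels of ABCA1 promoter activity, but the groups are defined by drug labels, and no luciferase measurement is planned. T0901317 and GW3965 are very likely to raise activity. The low group is less secure. Charcoal stripping removes some of the lipids that sustain liver X receptor signaling, and unliganded receptor already recruits corepressors, so vehicle cells may sit near the floor. Inverse agonists might repress further, but their effects depend on cellular cofactors, and an individual compound could be inactive or even stimulatory in this line.

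Half the samples would then belong to a low group that is not actually low. A strong agonist response could still produce a significant trend, and false discovery control would not expose the mistaken ordering.

Other concerns carry less weight. Metabolic tagging separates newly made proteins from serum background, while viability checks and normalization to cell number address toxicity and growth. Matched DMSO and randomized analysis cover solvent effects and instrument drift. T0901317 also acts on other nuclear receptors, but agreement with GW3965 would make that explanation unlikely. Some hits will reflect receptor activity generally, without depending on ABCA1, which is acceptable when the aim is to shortlist proteins that track the promoter.

The laboratory should first run an inexpensive luciferase dose response for all five ligands against vehicle, under the intended serum, tagging and 24-hour conditions, with its planned viability check. Those results should determine the 24 proteomics samples. If all three inverse agonists reproducibly lower the signal, the design can proceed as written. Any that fail should be dropped and their samples reassigned to working treatments. If none lowers it, vehicle should become the low group, with submaximal and full doses of the two agonists supplying the middle and high groups.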